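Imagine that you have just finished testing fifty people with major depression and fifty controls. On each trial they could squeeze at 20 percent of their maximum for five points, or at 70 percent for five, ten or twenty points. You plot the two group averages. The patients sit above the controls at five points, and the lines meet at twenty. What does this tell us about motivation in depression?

If you answer that patients work harder for little and normally for a lot, you could be wrong on both counts. Some people pick the hard squeeze every time, and they can be about three times as common among patients.

Try the arithmetic. With a share p always choosing hard and the others choosing it at rate f, the average is p + (1 − p)f. Set f to 0.2 for everybody. A p of 0.3 gives 0.44, while a p of 0.1 gives 0.28. That same upward push can cover a real deficit at twenty points. And don't count on a mixed model to rescue you, because bell-shaped random effects may describe this cluster badly.

So plot individuals, count the always-hard people in each group, and compare those counts with Fisher's exact test. Fit the same mixed logistic model with and without them, having named the primary analysis beforehand, and show both sets of contrasts at every reward.

Removing them mechanically lowers the group that loses more. If the fits disagree, report both how many were inflexible and how the rest behaved. Laboratories don't all find this pattern, so look at your own counts.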